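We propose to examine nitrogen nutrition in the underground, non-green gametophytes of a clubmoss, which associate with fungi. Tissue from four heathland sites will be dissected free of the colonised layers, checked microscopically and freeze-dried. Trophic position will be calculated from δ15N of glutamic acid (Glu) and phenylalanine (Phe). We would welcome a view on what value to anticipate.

The obvious objection is that you would be measuring hyphae, but dissection and microscopy answer it. My concern is that the index uses one compound as a fixed baseline for another. If the process under study alters that baseline, a real change can vanish. In calcium imaging with Fura-2, for instance, the two signals forming the ratio can fade unequally, and the resulting drift can shrink a true peak.

Your baseline is Phe, which is supposed to preserve the source's value. Should it rise, expect a position near 1, wrongly suggesting that the gametophytes live on inorganic nitrogen.

That happens in fungus-fed flowering plants. Where measured, their Phe lies 11–20‰ above the fungus while Glu scarcely moves, so the difference looks autotrophic. For clubmosses this is only a suspicion, and the proposal should test it. Add several autotrophs from each of your collecting plots, about 2 × 2 m and replicated, and obtain fungal tissue, using the colonised layers as a rough proxy if necessary. Report each amino acid's enrichment separately. If clubmosses follow the pattern, both should clearly exceed the autotrophs' values, with Phe further above the fungus than Glu.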